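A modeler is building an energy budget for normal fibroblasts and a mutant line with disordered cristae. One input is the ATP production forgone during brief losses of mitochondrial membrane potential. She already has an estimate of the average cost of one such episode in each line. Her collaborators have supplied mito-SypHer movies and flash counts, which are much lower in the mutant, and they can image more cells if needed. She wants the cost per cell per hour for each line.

Let a cell depolarize D times per minute, at an average cost E. The hourly cost is 60 × D × E, so the model needs D.

Now consider how a flash count arises. The potential drops, and in some fraction C of cases the matrix alkalinizes enough for SypHer to brighten. The flash rate is therefore

F = D × C.

Substituting F for D gives the true cost multiplied by C. That is a small error if nearly every drop flashes. But a mutant can lose the pH response while depolarizing normally, and if only one drop in twenty flashes, its cost comes out twentyfold too low. No pH calibration can extract two unknowns from their product.

It follows that D must be observed independently of flashing, and that C requires both signals from the same events. The collaborators should proceed as follows.

1. Add 20 nM TMRM and capture it at 561 nm concurrently with SypHer at 488 nm, at 37°C, with frames no more than a second apart.

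2. Using TMRM only, count the N abrupt, reversible losses that exceed baseline noise in T minutes. Count synchronous regions once, and verify focus afterwards in SypHer.

3. Among these, count the K events whose local SypHer signal rises above noise within about one frame of onset, regardless of recovery time.

4. Report D = N/T and C = K/N per cell. When N is zero, D is zero and C is undefined. Accumulate about 60–200 depolarizations per line in at least three experiments.

5. Verify cell health, polarization and probe range in both lines, and repeat the measurements after restoring the normal protein.

Evidence from different laboratories is inconsistent, so they should also check that their normal cells give C of roughly 0.9 or more.

The modeler can then enter D into 60 × D × E. If only C differs, the mutant's scarcity of flashes implies no reduction in the number of episodes it pays for.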